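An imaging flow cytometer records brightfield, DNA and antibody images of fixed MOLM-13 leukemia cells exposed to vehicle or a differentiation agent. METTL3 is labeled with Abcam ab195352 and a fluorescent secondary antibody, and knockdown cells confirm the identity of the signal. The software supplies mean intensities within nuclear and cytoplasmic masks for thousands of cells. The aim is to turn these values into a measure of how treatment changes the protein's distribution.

The usual approach divides nuclear by cytoplasmic intensity, which assumes comparable detection in both places. With ab195352, that assumption fails.

Let N and C be the true concentrations, and let a and b be their detection efficiencies. Background-subtracted intensities are aN and bC, so:

Measured ratio = (a/b) × (N/C).

This antibody stains nuclei well but largely misses cytoplasmic METTL3, making b nearly zero. The ratio is inflated, and increases in C disappear into background. Collecting more cells leaves b unchanged, and no correction factor is available. Knockdown removes signal whatever b is, while denaturing blots detect both pools, so neither test alone exposes the problem.

We therefore need a reagent with adequate b. Stain with Proteintech 15073-1-AP, titrated against depleted cells in both masks. Test it on cells whose cytoplasmic gain is confirmed by blotting clean fractions and, where possible, by tagged METTL3. Only then calculate the background-subtracted ratio, reporting both intensities too.

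The evidence is from one laboratory, so require directional agreement with fractionation under your own suspension staining protocol.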